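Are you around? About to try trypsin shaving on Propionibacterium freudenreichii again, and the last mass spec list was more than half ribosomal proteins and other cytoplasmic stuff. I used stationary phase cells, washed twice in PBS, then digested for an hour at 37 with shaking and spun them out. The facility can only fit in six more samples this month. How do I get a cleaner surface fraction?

The likeliest problem is leakage or lysis during that long, shaken digest, with old cells adding to it. I'd change these steps:

1. Harvest in mid-exponential phase, when fewer cells are dead, and use them fresh.
2. Wash three times gently, spinning at about 3,500 g. Wash and digest in PBS with 20 to 30% sucrose for osmotic support.
3. Digest for 10 to 15 minutes at 37 °C without shaking, using about 5 µg/ml sequencing-grade trypsin.
4. Spin, then pass the supernatant through a low-binding 0.22 µm filter, because stray cells contaminate everything downstream.
5. Finish digesting the filtrate overnight with fresh trypsin, then desalt on C18.

Before using any slots, compare 5, 15 and 30 minute digests. Measure peptide yield and released DNA with a fluorescent dye, and choose the longest time before DNA rises.

I'd then submit three cultures, each split into a shaved sample and a mock incubated without trypsin, with both filtrates digested overnight. Rank proteins by enrichment over the mock. Some cytoplasmic proteins will remain, and a few, such as enolase, may really be on the surface.

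If your strain has an S-layer that limits access, guanidine hydrochloride extraction recovers it and other noncovalently bound proteins. Otherwise, fall back on surface biotinylation.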